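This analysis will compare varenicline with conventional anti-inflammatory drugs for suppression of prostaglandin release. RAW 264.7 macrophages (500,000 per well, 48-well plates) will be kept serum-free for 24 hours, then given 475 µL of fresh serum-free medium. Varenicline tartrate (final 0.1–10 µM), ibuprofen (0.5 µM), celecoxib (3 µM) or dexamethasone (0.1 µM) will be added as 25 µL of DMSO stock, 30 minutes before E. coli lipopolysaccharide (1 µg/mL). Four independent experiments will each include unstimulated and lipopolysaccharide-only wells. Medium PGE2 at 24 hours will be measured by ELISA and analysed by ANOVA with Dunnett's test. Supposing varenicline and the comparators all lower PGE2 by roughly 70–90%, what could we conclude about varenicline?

Your unstimulated and lipopolysaccharide-only wells could both look perfect while missing the effect of the drug addition itself. Adding 25 µL of DMSO stock to 475 µL gives 5% DMSO, about 0.7 M, in every drug well, and neither control is described as receiving any.

Could that explain a 70–90% fall? It plausibly could. This is fifty times the customary 0.1%, and DMSO can dampen macrophage inflammatory responses at around 1–2%. A day at 5% is also likely to injure cells that are already serum-starved, leaving fewer to make PGE2. Injury can release some prostaglandin, but suppression is the likelier net effect. The comparators offer no reassurance because they share the solvent, and similar inhibition across different drugs and a hundredfold varenicline range would itself suggest a common cause.

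You therefore could not conclude that varenicline suppresses PGE2 or matches the conventional drugs, since much or all of its apparent effect could be DMSO. Repeat with DMSO at 0.1% or less, matched in every well (varenicline tartrate dissolves in water). Use lipopolysaccharide plus vehicle as the Dunnett reference and measure viability at 24 hours. Adding only a 5% vehicle control would expose the artefact but probably leave little response to inhibit.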